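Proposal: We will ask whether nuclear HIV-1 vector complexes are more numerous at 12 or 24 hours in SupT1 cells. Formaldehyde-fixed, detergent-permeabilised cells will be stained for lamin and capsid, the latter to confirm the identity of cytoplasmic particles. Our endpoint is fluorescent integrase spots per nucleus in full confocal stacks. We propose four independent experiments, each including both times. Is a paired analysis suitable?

Review: Many readers will fear that particles above the nucleus will be scored as inside it, but full stacks with a lamin outline address that.

I also considered that an antibody undercounts anything wrapped in other proteins. Host CPSF6 wraps nuclear capsids, and in these T cells efficient staining demands both its displacement by PF74 and methanol extraction, whereas either serves in HeLa-derived cells. Your nuclear spots will probably look capsid-poor.

For that to distort the answer, though, nuclear antibody signal would have to enter the count. Yours rests on integrase fluorescence, which needs no antibody, and the cytoplasmic particles you check are already accessible.

Keep the protocol as written. Count at a constant threshold, include nuclei with no spots, calculate a mean for each time in each experiment, and analyse the four pairs.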